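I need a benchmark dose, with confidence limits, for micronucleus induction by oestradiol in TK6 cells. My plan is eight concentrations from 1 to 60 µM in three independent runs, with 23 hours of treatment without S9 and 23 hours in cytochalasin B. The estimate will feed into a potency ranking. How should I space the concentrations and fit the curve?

Change the exposure time first. Oestradiol is negative in TK6 cells after 23 hours, as it is after 4, so you would be fitting an essentially flat line and could rank it as inactive. With 48 hours of exposure, micronuclei rise at 40 µM and above.

1. Add a 48-hour exposure to each run, with its own vehicle control. Retain the 23-hour arm for comparison and include a positive control.
2. Keep your range, because the longer treatment costs little extra cytotoxicity. A reasonable series is 1, 10, 20, 30, 40, 45, 50 and 60 µM.
3. Wash out the oestradiol and culture for 23 hours with 4.5 µg/ml cytochalasin B.
4. Grow parallel cultures without cytochalasin B. Calculate relative population doubling as 100 × log(treated fold increase in cell number)/log(vehicle fold increase), and retain concentrations above about 50%.
5. Score at least 2,000 binucleated cells per concentration on coded slides.
6. Fix the benchmark response beforehand, fit the 48-hour data separately with run accounted for, check the fit, and report both confidence limits.
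7. State the exposure time beside the estimate in your ranking. Leave other compounds on their standard schedules unless you have specific grounds to suspect a delay, since this pattern hasn't been shown to be general.

Is the longer exposure sure to work? It does detect oestradiol's micronuclei in TK6 cells, whether the reason is continued contact or simply more time to divide. It cannot promise a narrow confidence interval, which depends on your scatter and how well the concentrations capture the rise. Use a pilot run to refine the spacing, and derive the benchmark dose from the 48-hour exposure.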